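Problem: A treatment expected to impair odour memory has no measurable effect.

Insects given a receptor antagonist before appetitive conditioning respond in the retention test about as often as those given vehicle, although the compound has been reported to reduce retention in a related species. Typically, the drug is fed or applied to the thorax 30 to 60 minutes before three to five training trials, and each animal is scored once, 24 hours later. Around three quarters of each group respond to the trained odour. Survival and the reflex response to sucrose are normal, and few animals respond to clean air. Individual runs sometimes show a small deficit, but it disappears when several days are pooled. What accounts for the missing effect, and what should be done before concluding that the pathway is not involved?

The likeliest explanation is that training is strong enough to mask a partial impairment. Three to five trials often bring retention to its plateau, and 75% can be the practical ceiling because some animals never learn. A weakened memory can then still trigger a response in a single yes/no test. The occasional deficits are compatible with sampling noise.

Work through the possibilities in this order:

1. The assay is saturated. Pilot one or two trials, weaker sucrose or a more dilute test odour until vehicle retention is about 40–60%. Then compare drug and vehicle under both weak and standard conditions. A deficit confined to the weak condition supports masking. Single-trial and spaced training can recruit different memory mechanisms, so keep the spaced trials and weaken the reward if long-term memory is the target.

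2. Too little drug reaches the brain. Feeding and topical uptake vary, and potency can differ between species. Inject fresh solution at three doses spanning about 100-fold around the published dose, with injected vehicle controls. Confirm activity against another response known to depend on that receptor.

3. The timing is wrong. The drug may clear before the receptor is needed. Compare dosing before training, just after training and before retrieval, and test separate groups at about 1, 24 and 72 hours.

4. The score includes nonspecific responding. Clean air does not control for generalisation, so add a novel odour in balanced order, and film response latency and duration.

The quickest informative experiment combines weak and standard training with injected drug, vehicle and a known amnestic treatment. If that positive control also fails, the assay is still too insensitive. Run all groups each day, score blind and include day in the analysis. Detecting a fall from 50% to 30% with 80% power takes about 95 animals per group.

If the effect remains absent, try a second, unrelated antagonist or receptor knockdown. Conclude that the pathway is unnecessary for this task only when blockade is verified and the confidence interval excludes a meaningful deficit.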